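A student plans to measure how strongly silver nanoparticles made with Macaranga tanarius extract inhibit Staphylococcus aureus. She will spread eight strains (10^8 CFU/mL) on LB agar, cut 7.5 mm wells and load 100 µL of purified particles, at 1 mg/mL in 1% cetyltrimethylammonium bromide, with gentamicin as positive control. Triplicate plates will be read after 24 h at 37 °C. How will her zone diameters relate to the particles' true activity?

Imagine she gets clear, reproducible zones on all eight strains, gentamicin behaves perfectly, and the particles later prove nearly inactive. What could have fooled her? Gentamicin shows that the lawns and plates work, but it cannot reveal which ingredient in the test well stopped growth. That leads back to the liquid carrying the particles.

A carrier such as dilute DMSO would usually do little in this assay, but hers is cetyltrimethylammonium bromide (CTAB), a membrane-disrupting antiseptic. At 1%, each well receives 1 mg of CTAB alongside only 0.1 mg of particles. S. aureus is typically inhibited by roughly a few micrograms of CTAB per millilitre, and she is loading 10,000. Micelle formation and binding to agar will limit its spread, but it would have to lose more than about 99.9% of its strength to become harmless. The particles cannot adsorb anything close to that much, so CTAB alone will almost certainly produce a clear zone.

Meanwhile, the particles diffuse poorly through agar and act at a distance largely through released silver ions, which bromide from the CTAB and chloride in the LB will tend to tie up. Their contribution to the zone edge could therefore be small even if they kill well on contact. Zone diameters are not additive, so subtracting a CTAB zone would not recover their activity.

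Her zones will most likely reflect mainly CTAB, overstating what the particles do in this assay and giving no dependable measure of their true potency. She should wash the particles and resuspend them in sterile water or a non-inhibitory stabilizer, ideally using a batch never exposed to CTAB, since it clings to their surfaces. She should then run the vehicle, final wash supernatant and plant extract alongside them, and measure potency by broth microdilution with particle-only blanks and viable counts.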